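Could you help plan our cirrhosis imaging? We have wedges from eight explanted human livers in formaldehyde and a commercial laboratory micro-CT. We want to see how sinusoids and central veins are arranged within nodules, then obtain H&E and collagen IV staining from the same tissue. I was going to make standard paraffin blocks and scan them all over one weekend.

Keep most of the tissue in fixative and spend that weekend on one narrow, unstained paraffin core. Use a long scan with drift correction and phase retrieval, then compare slices with sections from that core. Cellular detail is achievable, but laboratories differ, and quick scans of whole blocks may barely separate liver from wax.

If the pilot shows what you need, stay with paraffin. Otherwise, fill the tissue spaces with air:

1. Acidify fixed, millimetre-sized pieces with acetic acid, settling conditions on spares. Omit eosin.
2. Wash in phosphate-buffered saline followed by ultrapure water.
3. Dehydrate in ethanol, snap-freeze and lyophilise to constant mass in an ethanol-tolerant dryer.
4. Scan in a dry, closed, thin-walled holder, rigidly mounted, with several voxels across each sinusoid.
5. Rehydrate, embed in paraffin and run both stains.

Architecture is largely retained, but only about 30% of the volume may remain, so measure pieces before and after drying. The supporting evidence is limited. Look for cracks and ice damage, and compare staining with an adjacent, conventionally processed piece.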